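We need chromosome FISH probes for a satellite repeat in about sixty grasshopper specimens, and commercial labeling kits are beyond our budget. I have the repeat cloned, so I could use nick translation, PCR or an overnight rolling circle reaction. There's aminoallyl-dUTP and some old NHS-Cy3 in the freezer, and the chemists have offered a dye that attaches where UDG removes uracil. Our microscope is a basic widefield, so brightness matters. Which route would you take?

I'd use PCR with aminoallyl-dUTP, then couple it to NHS-Cy3. It is cheap, Cy3 is bright on standard widefield filters, and an abundant satellite is a forgiving target. At 20 to 50 ng per slide, 10 µg covers all sixty specimens with repeats.

- Amplify a 150 to 500 bp product from about 1 ng of plasmid, using Taq, 200 µM each of dATP, dCTP and dGTP, 130 µM aminoallyl-dUTP and 70 µM dTTP. Pool around ten 50 µL reactions, lowering the aminoallyl share if yield is poor. A ladder is normal with tandem repeats.
- Purify without Tris or ammonium salts, since amines compete for the dye, and dissolve in water.
- Couple 1 to 2 µg in 10 µL of fresh 0.1 M bicarbonate at pH 8.5 to 9, with 20 to 40 µg of dye freshly dissolved in dry DMSO. Leave for one to two hours in the dark, then purify again.
- Measure absorbance at 260 and 550 nm, aiming for roughly 3 to 6 dyes per 100 bases.
- Denature probe and chromosomes, then hybridize overnight at 37 °C in 50% formamide, 2× SSC and 10% dextran sulfate.

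The weak link is the old Cy3, because NHS esters hydrolyze while keeping their color. Try one small coupling first. If it labels poorly, buy fresh dye alone, which costs far less than a kit.

Nick translation is better if your insert is long or amplifies badly. Use the whole plasmid, aim for 200 to 500 bp fragments and couple in the same way. Rolling circle gives more DNA than you need and adds a fragmentation step. I'd keep the chemists' dye for a side experiment, since each label costs a base, weakening hybridization, and you would have to establish its brightness and photostability.

Make one pooled batch, freeze it in aliquots and include a slide from the same good specimen in every run, so you can tell real differences from failed hybridizations.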